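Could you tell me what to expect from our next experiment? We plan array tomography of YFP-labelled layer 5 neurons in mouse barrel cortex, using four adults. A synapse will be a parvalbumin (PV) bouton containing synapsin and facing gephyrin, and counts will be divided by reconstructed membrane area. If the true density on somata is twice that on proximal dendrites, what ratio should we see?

The different sizes of the two compartments would be most people's concern, but dividing by membrane area deals with that.

I'd look instead at the way your definition throws candidates out before anything else can vouch for them. When some real cases lack a compulsory property, their class shrinks, and the output gives no hint of it. In mass spectrometry, a library builder that exports only sugars listed in a reference database drops others that were already identified, however many runs you add.

For you, being on the list means showing gephyrin. Which compartment suffers is a fact about these synapses: gephyrin is undetectable at roughly a fifth to a third of them on somata, and about a tenth on dendrites. If those missed fractions are s and d, you observe the true ratio multiplied by (1 − s)/(1 − d). Expect about 1.5 to 1.8, which would understate the preference for the soma.

To avoid building in that bias, stain for GABA-A receptor α1 and accept synapsin-positive PV boutons within 0.15 µm of a receptor punctum on your cell. Note gephyrin afterwards, without rejecting anything for its absence. The completeness of α1 isn't established, so measure false negatives in each compartment against independently identified synapses, ideally from electron microscopy. Remove false positives, then correct the somatic and dendritic counts separately.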